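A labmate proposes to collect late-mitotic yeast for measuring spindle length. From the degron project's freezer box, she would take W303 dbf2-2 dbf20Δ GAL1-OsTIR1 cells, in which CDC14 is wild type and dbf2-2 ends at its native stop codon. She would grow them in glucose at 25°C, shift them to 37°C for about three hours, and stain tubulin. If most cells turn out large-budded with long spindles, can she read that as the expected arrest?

Such cells accumulate because heat inactivates the mutant Dbf2 kinase and, with its paralogue Dbf20 missing, mitotic exit stalls. Her reading would be right. This W303 genotype has a separate problem when a miniAID degron is fused to the C terminus of dbf2-2: it dies uninduced unless CDC14-TAB6-1 helps free the phosphatase Cdc14 from the nucleolus. Her kinase has no tag, so nothing needs rescuing, and deregulating Cdc14 would only undermine the arrest. She should heat the cells, fix them and measure the spindles as planned.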